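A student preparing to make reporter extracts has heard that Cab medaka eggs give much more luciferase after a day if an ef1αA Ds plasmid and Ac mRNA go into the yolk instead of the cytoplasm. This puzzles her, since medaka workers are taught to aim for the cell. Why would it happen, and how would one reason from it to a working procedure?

An extract of a whole egg contains both the embryo and everything around it. Its activity above background is therefore E + R, where E comes from the embryo proper and R from the rest.

Cytoplasmic injection gives the larger E, but an extract rewards the sum. Yolk injection raises activity per unit of protein about three and a half times, and the mainly yolk-localized fluorescence suggests that R probably supplies the increase. A β-actin plasmid shows no increase. Perhaps ef1αA is particularly active in the yolk syncytial layer, or perhaps the plasmids persist differently in yolk; neither explanation is established.

Next, account for losses. Survival falls from roughly 0.8 to 0.7. Given similar protein contents and fluorescent fractions, the expected advantage is 3.5 × 0.7/0.8, or about threefold per injected egg.

The procedure follows. Deliver 2–4 nL of 10 ng/µL ef1αA plasmid plus 100 ng/µL Ac mRNA into one-cell yolks, and lyse whole fluorescent eggs after a day at 28°C. On a few split clutches, include equal-volume cytoplasmic injections and uninjected blanks. Calculate (total activity − background) ÷ eggs injected, and take the site with the larger value.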